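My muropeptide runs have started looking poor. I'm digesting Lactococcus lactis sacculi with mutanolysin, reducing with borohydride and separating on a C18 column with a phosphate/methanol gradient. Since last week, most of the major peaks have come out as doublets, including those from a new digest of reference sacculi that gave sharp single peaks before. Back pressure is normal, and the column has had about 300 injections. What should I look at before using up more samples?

Check the borohydride first. Incomplete reduction leaves the reducing-end MurNAc as two anomers that separate on C18, and your new reference digest would have suffered the same problem. The solid deteriorates once it takes up moisture.

The quickest test is to inject a stored, reduced digest that previously ran well.

- If it gives single peaks, the preparation is at fault. Open fresh sodium borohydride and check that your 0.5 M borate buffer is at pH 9. Mix digest and buffer 1:1, add freshly dissolved borohydride to a few mg/ml, and leave for 20 to 30 minutes at room temperature with the caps loose. Then adjust to pH 2 to 4 with phosphoric acid. Little fizzing at this step suggests spent reagent.
- If it also gives doublets, suspect a void or fouled inlet, which can occur at normal pressure. Remove or replace the guard, remake the inlet connection and retest. Then try another column. Flush out phosphate with water before any strong methanol wash.
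- If mainly the early peaks split, check the sample pH and inject less.

If you have no old digest, inject a simple standard such as caffeine, which should split only if the column or plumbing is at fault. Keep the affected digests, because you can usually bring them back to pH 9 and reduce them again.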